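Treatments that look certain to remove a signal often leave enough to measure. Detergent, for example, should release DNA from p53 protein lightly fixed with glutaraldehyde, which links poorly to duplex DNA. Nevertheless, short labelled duplexes accompany the protein through cold detergent gels, by an unknown mechanism. Retention is thus better tested than inferred from chemistry.

**Worked case**

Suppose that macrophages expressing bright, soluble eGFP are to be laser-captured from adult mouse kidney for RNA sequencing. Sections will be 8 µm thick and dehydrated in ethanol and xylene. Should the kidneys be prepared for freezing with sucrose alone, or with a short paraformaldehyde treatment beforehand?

Again, a label with no obvious anchor must endure extraction, with eGFP in place of DNA and solvents in place of detergent. Presuming it lost favours fixation, which sacrifices RNA yield and quality. The p53 complexes are themselves fixed, however, so support for omitting fixative must come from elsewhere.

It comes from mouse brain, where sucrose alone keeps bright cells visible through dehydration, unlike plain freezing, and allows RNA integrity numbers above 8. Kidney may follow suit, so pilot sucrose first. Perfuse with PBS and then 20% sucrose, immerse overnight in 30% sucrose, and freeze at −40 °C. Keep this preparation if macrophages stand out from the tubules after complete drying and the residual tissue yields intact RNA.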